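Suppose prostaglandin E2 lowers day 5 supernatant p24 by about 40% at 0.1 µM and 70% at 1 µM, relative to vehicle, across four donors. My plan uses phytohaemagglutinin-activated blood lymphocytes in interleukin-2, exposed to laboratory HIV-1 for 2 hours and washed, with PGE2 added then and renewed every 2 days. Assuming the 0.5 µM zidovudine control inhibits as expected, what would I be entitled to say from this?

Most of the handling affects both arms equally. The solvent is covered by your vehicle control, and inoculum left after washing adds a shared p24 background that would slightly shrink the apparent inhibition. PGE2 decays in medium and binds albumin, so your doses are nominal, but that cannot create an effect. Renewal could, if it removed p24 from treated wells only, so the vehicle wells need identical medium changes. Zidovudine inhibition shows that the signal mostly reflects new infection.

The more substantial issue is what else PGE2 does to these cells. It raises cAMP through EP2 and EP4 receptors, damping activation and interleukin-2-driven growth, and HIV depends on both. For cell number alone to explain your results, treated cultures would have to lose roughly 0.7 and 1.7 doublings. Extensive killing is unlikely at these doses, and prior activation with added interleukin-2 softens the suppression, but slower growth could well contribute, particularly at 1 µM. That would affect the explanation while leaving the fall in virus output real.

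You can say that PGE2 added after virus exposure reduces HIV-1 production in activated lymphocyte cultures in a concentration-dependent way, lowering day 5 p24 by about 40% and 70% across four donors. It cannot have blocked entry of the initial inoculum, although entry in later rounds could be affected. You cannot yet name a target step or claim an effect independent of cell growth. For that, start with viable CD4 counts, a proliferation dye and intracellular p24 in the same cultures.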